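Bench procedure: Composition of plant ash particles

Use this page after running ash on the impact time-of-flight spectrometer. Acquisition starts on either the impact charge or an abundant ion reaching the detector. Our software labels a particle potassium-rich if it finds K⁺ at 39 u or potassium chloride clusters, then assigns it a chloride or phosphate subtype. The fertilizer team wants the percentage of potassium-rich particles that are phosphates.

1. Separate the spectra by trigger source. Triggering on K⁺ erases that peak, so phosphates may lose their potassium-rich label while clusters preserve it for chlorides.
2. Delete everything through K⁺ from copies of impact-triggered spectra and rerun the software, because this effect is unproven for ash.
3. If phosphates are selectively lost, divide impact-triggered phosphates by impact-triggered potassium-rich particles and add a binomial interval. Including ion-triggered events would dilute phosphate's share.
4. Record the all-events percentage as a cautious low value, since step 3 overshoots if phosphates trigger on impact more often.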